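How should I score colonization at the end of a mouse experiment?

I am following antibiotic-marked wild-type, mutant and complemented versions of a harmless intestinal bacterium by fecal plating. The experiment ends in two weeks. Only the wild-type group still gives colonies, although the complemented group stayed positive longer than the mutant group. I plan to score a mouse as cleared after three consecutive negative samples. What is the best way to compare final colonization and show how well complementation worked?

Score final colonization from gut segments plated at necropsy, and include every mouse you would have called cleared. Your rule only dates the end of detectable shedding. Strains missing from feces for a couple of months may still be present internally, where a complement can even reach wild-type loads.

On the last day, take feces first. Then sample the contents of the proximal small intestine, ileum, cecum and colon without mixing them. Weigh and homogenize each, and plate dilutions on the same selective medium.

Use CFU/g = colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Setting colonies to one gives the limit to quote beside each negative.

Show loads and positive fractions per segment, with Kruskal–Wallis and Dunn's tests. Evaluate rescue of shedding, load and location separately, and don't equate "not significant" with "the same." Verify colonies when feces and segments disagree, and use a chromosomal marker to check for loss of any selection plasmid.

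How widely hidden carriage occurs is unknown, but your paired samples will test it for your organism. Without them, final carriage in your negative groups remains undetermined.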